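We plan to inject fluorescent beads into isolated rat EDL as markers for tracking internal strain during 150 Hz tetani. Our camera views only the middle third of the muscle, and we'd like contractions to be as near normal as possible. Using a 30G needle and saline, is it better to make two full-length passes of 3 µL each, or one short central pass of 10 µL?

Best answer: You're trading the amount deposited against the distance pierced. In anything built from long working strands, distance can be unexpectedly expensive, probably because every strand crossed stops contributing altogether. Your full-length tracks would cut across many of the EDL's slanted fibers, so the seemingly gentle low-volume option could give you strain maps of a substantially weakened muscle.

Expect two lengthwise 30G passes to reduce maximal specific force by around 30%, most visibly at frequencies like yours. That happens without fluid, and as much as 10 µL of saline per pass adds no detectable loss. Dropping to 3 µL is therefore unlikely to save anything.

I'd choose the short pass, though its benefit needs confirming. Compare untreated, needle-only, saline and bead-injected muscles at 150 Hz with matched handling. If force and marker coverage are acceptable, hold that track's length and direction constant throughout.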